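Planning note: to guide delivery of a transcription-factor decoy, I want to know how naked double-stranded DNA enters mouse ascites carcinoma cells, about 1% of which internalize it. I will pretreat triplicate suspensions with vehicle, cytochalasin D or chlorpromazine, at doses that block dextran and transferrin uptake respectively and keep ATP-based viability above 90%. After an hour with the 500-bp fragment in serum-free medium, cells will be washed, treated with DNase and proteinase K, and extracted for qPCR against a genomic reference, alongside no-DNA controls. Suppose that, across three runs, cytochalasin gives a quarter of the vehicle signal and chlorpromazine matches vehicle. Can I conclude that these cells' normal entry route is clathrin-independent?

My conclusion would rest mainly on chlorpromazine doing nothing. Cytochalasin suggests a need for actin, but actin also assists clathrin-mediated uptake, so that fourfold drop cannot identify the route alone.

An ineffective chlorpromazine dose seems unlikely, since it blocks transferrin uptake. Washing, DNase and proteinase K should remove most surface DNA, the no-DNA controls cover spurious amplification, and the genomic reference corrects for cell recovery. Three consistent runs make a fluke unlikely too.

But chlorpromazine is also a cationic amphiphile. It inserts into membranes and can make them leaky at concentrations near those used to block endocytosis, especially without serum proteins to bind it. It can also associate with DNA and accumulates in lysosomes, where it may slow degradation. It could therefore close the normal route while admitting or preserving DNA by another means. The transferrin test would not reveal that.

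Could this be large enough to matter? Only about 1% of cells normally take up the fragment, so a similar load entering another 1% would replace the entire signal. ATP viability above 90% easily accommodates that, and transiently leaky cells need not lose much ATP. DNase might clear the fragment from cells that remain open, but those that reseal on washing would protect it. Bulk qPCR cannot tell me whether the copies lie in the usual rare cells or are spread thinly across many. A close match to vehicle would require some coincidence, which counts in favour of the simple reading, but qPCR could readily miss a partial block offset by modest leakage.

I would not yet call the normal route clathrin-independent, because the risk that chlorpromazine supplies some of its own signal remains open. I would repeat the comparison with fluorescent fragment and a membrane-impermeant dye present throughout uptake, scoring individual cells. If a similar rare, dye-excluding fraction internalizes similar amounts under chlorpromazine, the conclusion would be reasonably supported.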